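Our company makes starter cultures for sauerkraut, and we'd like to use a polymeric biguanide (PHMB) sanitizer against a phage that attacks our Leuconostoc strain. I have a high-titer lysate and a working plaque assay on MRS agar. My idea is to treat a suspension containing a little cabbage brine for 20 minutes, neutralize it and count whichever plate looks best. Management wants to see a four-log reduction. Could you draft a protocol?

Run a time course with a full dilution series, and verify your neutralizer before quoting any reduction. With some lactococcal phages, PHMB gives titers that swing between times and dilutions, so the best-looking plate can misrepresent survival. I don't know whether yours will do that, and this design lets you see.

1. Combine 10 µL lysate, 90 µL water and 100 µL sterile brine for 2 minutes, targeting roughly 10⁷ plaque-forming units (PFU) per mL.
2. Take a starting sample, then add 800 µL sanitizer, using final strengths on both sides of the label dose and at it. Give the control 800 µL water.
3. Sample again after 2, 10, 20 and 30 minutes. Every sample is 20 µL into 980 µL neutralizer. Try your usual broth with 3% Tween 80, 3% sodium thiosulfate, 0.3% L-cysteine and 0.3% L-histidine first.
4. Separately, neutralize some sanitizer and then add phage. Add the same amount to water. Clearly fewer plaques from the sanitizer tube means you need better neutralization and a fresh run.
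5. Make overlays from successive tenfold dilutions, including those beyond where you expect plaques to run out.
6. Convert each count individually: PFU/mL = plaques × 50 ÷ (mL plated × dilution). Enter a thousandfold dilution as 0.001. Divide the starting titer by five to match the final volume.
7. Look for titers that rise later or differ between dilutions by more than the water control varies. If you find either, tell management only that survival is at least the highest well-supported titer at 20 or 30 minutes.
8. If the titers hold together, calculate log₁₀(control ÷ treated) at 20 minutes. Call it a reduction in PFU, since phages in stable clumps could also count consistently.

Rule out doses leaving clearly more than 0.01% of the control, and put forward one that neutralizes properly and shows a consistent four-log drop.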